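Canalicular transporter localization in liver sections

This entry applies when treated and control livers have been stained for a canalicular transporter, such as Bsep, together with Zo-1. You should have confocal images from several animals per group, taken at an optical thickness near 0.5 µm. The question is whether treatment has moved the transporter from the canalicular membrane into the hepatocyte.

Compare signal at the junctions with nearby cytoplasm. Window placement, in step 4, matters most.

1. Extract profiles 8 µm long and 0.3 µm wide, at 0.1 µm per pixel. Cross straight, unbranched canaliculi at right angles so that distances are comparable. Run longer trial profiles to locate the transporter plateau.
2. Select using Zo-1 only, so the outcome cannot steer your choice. Require two peaks 0.8–2.5 µm apart (adjusted to your canaliculi), heights within 15%, a valley below 20% of the lower peak, and flat tails. Unequal peaks suggest tilt. Expect automated selection to reject most candidates.
3. Rank by peak symmetry and valley depth, equally weighted, and retain 20–30 per image. Marginal profiles can make controls appear different.
4. Sum transporter signal from both sides in three zones: M, 0.5 µm centered on each Zo-1 peak; N, the next 0.5 µm outward; and F, 1 µm in deeper cytoplasm. **Exclude the center.** It may contain either microvilli or empty lumen, so dimness there is ambiguous, whereas matched junction peaks locate membrane in the focal plane. This explanation is untested, but probably accounts for center ratios and inside/total fractions understating differences.
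5. Calculate **M/(N + F)**. Internalization shifts signal from numerator to denominator, lowering the value. M/N and M/F work similarly.
6. Compare groups with animals as replicates. Single profiles overlap widely, and those from one liver are not independent.
7. Verify that the mean Zo-1 trace has two symmetric peaks, controls agree, and known retrieval reduces the ratio. Evidence ranking the measures is limited, so these checks matter.
8. Report whole-profile variance too. It offers a cross-check without zones and is most useful for hand-drawn lines.

Do not use this procedure without two resolved junction peaks. Revalidate it for other tissues or thicker optical sections.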